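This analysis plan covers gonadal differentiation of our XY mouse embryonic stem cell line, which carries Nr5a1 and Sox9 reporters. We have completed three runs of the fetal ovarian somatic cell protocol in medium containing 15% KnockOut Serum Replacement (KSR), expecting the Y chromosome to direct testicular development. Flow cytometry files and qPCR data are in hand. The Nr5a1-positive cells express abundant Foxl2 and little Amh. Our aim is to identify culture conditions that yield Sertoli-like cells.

Because this protocol favors ovarian fate even in XY cells, the primary comparison will test WNT inhibition. Both arms will use 10% KSR, reportedly the better concentration, and otherwise follow the existing schedule. On day 4, both will receive 20 ng/mL BMP4 and 2 ng/mL FGF9, and one will also receive 20 μM IWR1. BMP4 stays despite its pro-ovarian role in embryos, since functional Sertoli-like cells form in its presence. The day 8 endpoint is the Nr5a1-high, Sox9-high, PDGFRα-negative fraction, supported by higher Amh and lower Foxl2 in sorted Nr5a1-positive cells.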